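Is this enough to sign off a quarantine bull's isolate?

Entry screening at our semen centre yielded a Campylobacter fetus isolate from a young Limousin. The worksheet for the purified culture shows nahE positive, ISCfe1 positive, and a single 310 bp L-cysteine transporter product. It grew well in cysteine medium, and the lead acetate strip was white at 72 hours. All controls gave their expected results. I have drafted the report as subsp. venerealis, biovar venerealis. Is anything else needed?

You can sign it off as drafted.

A three-day negative is unsafe when it is the only evidence for the biovar. Something like 20% of intermedius isolates have not darkened the paper by that stage, even in a healthy culture. A lab relying on the strip should therefore continue to five days, which catches most of them, and send those that stay white for transporter PCR.

Your worksheet already contains that PCR result. The 310 bp product reflects the partial deletion of the L-cysteine transporter found in biovar venerealis, whereas a slow intermedius would have given 714 bp. Band size does not depend on how quickly a culture releases H₂S, so the PCR replaces the extra two days. Your white strip is just what this genotype predicts, and nahE together with ISCfe1 establishes the subspecies.

State on the report that the biovar was assigned by transporter PCR, with no H₂S detected by lead acetate at 72 hours. Then notify the centre's veterinarian promptly, because either biovar causes bovine genital campylobacteriosis.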